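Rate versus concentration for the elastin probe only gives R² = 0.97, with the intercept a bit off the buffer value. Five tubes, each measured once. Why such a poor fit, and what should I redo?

My best bet is a dilution error in one or two tubes, which with five points can both spoil the fit and shift the intercept. A good series usually gives R² above 0.99. Remeasure the existing tubes and plot the residuals first, then consider these causes in order.

1. If a tube repeats its value but sits off the line, suspect preparation. Remake it directly from well-mixed, fully dissolved stock, pipetting at least 20 µL and checking by weight.
2. If readings drift, suspect temperature. Equilibrate every tube, including the buffer, for 10–15 minutes.
3. If readings scatter or the recovery curves fit badly, check the acquisition. Use about ten inversion times and a recycle delay of at least five times T1, which means around 20 seconds for buffer.
4. If the residuals form a reproducible curve, the probe may be sticking to the tubes, so try low-binding plastics. Peptide probes can also self-associate, which slows tumbling, bends the line upward and pulls the intercept below the buffer rate.

For the redo, I'd make six to eight concentrations across roughly 0.02–2 mM, solubility permitting, in independent duplicates, plus blanks from the same buffer, and read each three times. A narrow range can hide curvature, so check that (1/T1 minus the buffer rate)/[Gd] is constant before fitting one slope. If it rises, report r1 by concentration. Otherwise leave the intercept free, and worry only if its confidence interval excludes the buffer rate.

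Should scatter persist, measure Gd in each tube by ICP and refit. An error in stock concentration alone would change the slope without harming R².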